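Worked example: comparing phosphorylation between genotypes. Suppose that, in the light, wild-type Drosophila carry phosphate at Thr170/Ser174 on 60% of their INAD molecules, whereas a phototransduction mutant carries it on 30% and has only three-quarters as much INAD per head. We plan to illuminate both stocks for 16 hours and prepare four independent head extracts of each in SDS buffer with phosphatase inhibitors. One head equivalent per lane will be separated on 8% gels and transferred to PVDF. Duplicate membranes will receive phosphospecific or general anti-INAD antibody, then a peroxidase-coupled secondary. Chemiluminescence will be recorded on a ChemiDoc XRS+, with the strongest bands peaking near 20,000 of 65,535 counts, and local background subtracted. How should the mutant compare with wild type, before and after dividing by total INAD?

Let's put 100 units of INAD in a wild-type head, of which 60 are phosphorylated. A mutant head has 75 units, and 30% of those gives 22.5 phosphorylated units. Because we load one head equivalent per lane, those are the relative amounts that enter the gel.

Now we ask whether the signal follows the amount. The strongest bands peak near 20,000 of 65,535 counts, about 30% of the camera's range, so we aren't clipping pixels. The membrane or peroxidase reaction could still saturate independently of the camera. But one fly head is a modest protein load, and we are comparing bands that differ less than threefold. To erase the difference, the response would have to be nearly flat across that range, and nothing here suggests that. Mild compression would only nudge the ratios towards one, and a short dilution series of wild-type extract would show it.

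We might also worry that the two antibodies have different affinities and sit on separate membranes. Each membrane carries both genotypes, though, so its antibody and exposure factors cancel when we express mutant relative to wild type. Those factors prevent us from reading absolute occupancy from the blot, but they leave our comparison intact.

So before normalisation, we expect the mutant's phosphospecific signal to be 22.5 divided by 60, or 37.5% of wild type. Its general INAD signal should be 75% of wild type. Dividing 0.375 by 0.75 gives 0.50, so after normalisation the mutant should be at 50% of wild type, matching 30% against 60% occupancy. The first figure describes phosphorylated INAD per head, and the second describes phosphorylation per INAD molecule.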